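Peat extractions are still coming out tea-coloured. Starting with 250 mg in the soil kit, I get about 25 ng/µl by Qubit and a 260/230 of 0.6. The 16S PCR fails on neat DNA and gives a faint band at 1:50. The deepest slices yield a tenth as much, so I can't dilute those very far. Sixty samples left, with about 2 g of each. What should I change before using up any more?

Humic acids are almost certainly inhibiting the PCR, so work on your existing extracts first. Add BSA at 0.4 µg/µl final, use an inhibitor-tolerant polymerase, and test neat, 1:10 and 1:50. Spike a parallel set with control DNA, because failure there confirms inhibition.

If that isn't enough, pass the extracts through a Zymo OneStep inhibitor removal column or a PVPP spin column, which avoids diluting the deep samples. Ethanol precipitation tends to bring the humics along.

For new extractions, trial PowerSoil Pro, if you aren't already using it, on one shallow and one deep sample. Use 100 to 150 mg for shallow peat and repeat the wash until it runs colourless. For deep slices, pool two extractions, clean up and elute in 30 to 50 µl. Once the PCR works, process the sixty with an extraction blank in each batch.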